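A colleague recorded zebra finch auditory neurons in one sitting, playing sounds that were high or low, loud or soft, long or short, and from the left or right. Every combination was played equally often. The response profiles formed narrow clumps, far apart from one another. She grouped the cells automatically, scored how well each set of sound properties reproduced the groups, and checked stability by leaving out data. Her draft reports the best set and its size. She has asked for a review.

The usual first move is to accept the best-matching set, and she can. That choice misses variables when correlations among them, or drift across pooled sessions, run clusters together. Her sound properties are uncorrelated, and her single recording has clearly separate clumps.

She should state the calculation: spherical k-means on centred, normalised, mirrored profiles is compared with assignment to the nearest signed property, across cluster counts and subsets. Agreement is adjusted mutual information, (observed − expected mutual information) / (maximum of the two entropies − expected mutual information). Her stable maximum reasonably gives both the properties and their number.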